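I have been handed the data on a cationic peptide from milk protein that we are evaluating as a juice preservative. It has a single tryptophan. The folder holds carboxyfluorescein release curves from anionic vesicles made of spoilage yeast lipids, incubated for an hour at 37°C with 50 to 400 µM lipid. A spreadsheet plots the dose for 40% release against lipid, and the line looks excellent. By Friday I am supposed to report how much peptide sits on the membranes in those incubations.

If I simply read binding off that line, I could badly overstate it. Fitting P = x(L + W/K), with total peptide P, lipid L and water concentration W, gives only apparent values of bound peptide per lipid, x, and the partition coefficient, K. That K can be severalfold above the tryptophan value, perhaps eightfold, however good the fit. Possibly this is because dye escapes irreversibly after insertion and defect formation, while fluorescence counts peptides by their surroundings. The evidence is narrow and the cause unproven, so I cannot just divide by eight.

What I really need is the free concentration in each incubation.

First, I will make dye-free samples covering the same peptide and lipid concentrations, as they stood before any dilution for reading. Buffer, temperature and incubation time must match.

Next, I will excite at 280 nm, collect whole emission spectra with stirring, and subtract the corresponding vesicle blanks. Equilibration may take the full hour.

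A known concentration of peptide in buffer will be my reference. I will fit it with one log-normal band, expecting a peak around 355 nm. Each vesicle sample then gets two bands. The free one keeps the reference position and width, with only its amplitude floating, while all three parameters float for the bound one. I do not need a fully bound sample.

Free peptide, F, is the reference concentration multiplied by the sample's free-band amplitude over the reference amplitude. Then x = (P − F)/L and K = xW/F, with W = 55.3 M.

I will check that the bound band is blue-shifted, to about 330–335 nm if buried, and that x falls between zero and P/L. Dynamic light scattering at our concentrations will test for aggregation.

Finally, K can rise and fall with either concentration, so Friday's report will tabulate each condition and interpolate between them.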